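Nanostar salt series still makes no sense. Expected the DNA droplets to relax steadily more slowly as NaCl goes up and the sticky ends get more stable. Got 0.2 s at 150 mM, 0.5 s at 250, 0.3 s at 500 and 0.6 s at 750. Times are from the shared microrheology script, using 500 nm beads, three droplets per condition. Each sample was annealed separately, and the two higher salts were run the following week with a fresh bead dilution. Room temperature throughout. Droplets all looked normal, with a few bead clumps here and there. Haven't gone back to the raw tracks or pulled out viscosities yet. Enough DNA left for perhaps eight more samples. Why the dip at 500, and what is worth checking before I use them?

My best bet is an offset between weeks. The time rises at least twofold within each week, and the dip falls exactly where the batch changes, so it isn't yet evidence of a salt effect.

- Room temperature is the first suspect, because a few degrees can shift sticky-end lifetimes twofold. Hold the stage at a measured temperature.
- The fresh beads or tracking could have shifted the fit. Localization noise mimics elasticity, and clumps or stuck beads distort averages. Exclude those and match the imaging settings.
- Separate anneals may differ in assembly or stoichiometry. Check leftovers on a native gel.

Before using any DNA, overlay the per-droplet mean squared displacements, check the script's frame rate and pixel size, and extract viscosities from the long-time slopes. If viscosity dips too, suspect temperature or the samples. If it rises steadily with salt, suspect the relaxation fit. In that case, if the script uses the G′/G″ crossover and one Maxwell mode fits poorly, fit two and compare the slower time, since the crossover can follow the faster mode. Check also that the 500 mM dip exceeds the droplet scatter.

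Then anneal one stock, split it across all four salts and equilibrate equally. Measure on one day in shuffled order, with one sonicated bead dilution. That leaves four samples for an independent repeat. If the dip survives both, take it seriously and compare it with fusion times.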